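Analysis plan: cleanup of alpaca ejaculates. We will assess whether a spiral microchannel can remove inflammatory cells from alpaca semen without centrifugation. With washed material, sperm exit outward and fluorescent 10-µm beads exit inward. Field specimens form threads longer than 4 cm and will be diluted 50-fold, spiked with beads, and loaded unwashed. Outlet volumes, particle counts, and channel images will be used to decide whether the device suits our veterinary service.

Outlet counts reflect where each particle stream settles, and viscous semen can shift one stream alone. Despite dilution, large beads may move to the sperm outlet while sperm stay in position. Gel-like material collecting at the inner wall is the suspected cause. A single pass could therefore condemn a usable device, while sperm yield could endorse a contaminated product.

We will run the outer fraction through four passes at the washed-cell flow rate, discarding each inner fraction. Starting with 50 mL should leave about 3 mL, which must exceed the dead volume.

For each pass, retention c will equal beads collected outward divided by beads loaded. The primary endpoint will be c1 × c2 × c3 × c4, reported alongside sperm recovery. We will not extrapolate from c1, because the first one or two passes are expected mainly to condition the fluid, with purification following.

Images must show beads returning inward. Otherwise, we will increase dilution or prewash. Transfer of this behavior to alpacas is uncertain, so we will also count stained leukocytes.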